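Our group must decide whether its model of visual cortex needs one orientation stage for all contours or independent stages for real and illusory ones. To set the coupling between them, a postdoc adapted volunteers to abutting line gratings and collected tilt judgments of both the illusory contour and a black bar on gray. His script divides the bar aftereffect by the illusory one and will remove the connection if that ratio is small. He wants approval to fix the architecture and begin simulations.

Leave the architecture open until transfer has been remeasured with the bar embedded in the adaptor's line pattern. Aftereffects are stronger when adapting and test backgrounds resemble each other. His denominator has that advantage and his numerator lacks it, so the ratio can understate coupling and delete a real connection. Luminance matching cannot repair this.

The new sessions should proceed as follows.

1. Render the gratings as continuous lines with no offset, interleaved midway between the adapting positions. Inherit line orientation, width, pitch and luminance, plus field luminance and aperture, and overlay the black bar. This condition matters most for the decision.
2. Make a copy whose lines avoid the bar, using a 0.5° clearing for a 0.1° bar and up to 0.3° of endpoint jitter. This tests whether intersections are responsible.
3. Include gray and short orthogonal lines at the same mean luminance. Give the orthogonal lines jittered locations and the total length used in step 2.
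4. Obtain baselines on every background and counterbalance adaptation. Estimate b from P(clockwise) = 1/(1 + exp(−a(x − b))), with x denoting test angle, and take adapted minus baseline b separately for each.
5. Test the matched advantage within volunteers, and record bar-to-bar adaptation for scale. Inspect a for signs that texture merely adds difficulty. Where practical, cross two backgrounds to see whether both matched combinations benefit, as similarity predicts.

Reliable transfer among matched lines would argue against fully independent stages, even if gray yields nothing. It would not establish a single common stage, and he should expect it to stay well below the bar-to-bar effect.

Background dependence has been examined in only a handful of people and its cause is unknown, so no standard correction can be applied to his existing ratio. He should estimate it from the new sessions and run the simulations across the resulting uncertainty in coupling.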